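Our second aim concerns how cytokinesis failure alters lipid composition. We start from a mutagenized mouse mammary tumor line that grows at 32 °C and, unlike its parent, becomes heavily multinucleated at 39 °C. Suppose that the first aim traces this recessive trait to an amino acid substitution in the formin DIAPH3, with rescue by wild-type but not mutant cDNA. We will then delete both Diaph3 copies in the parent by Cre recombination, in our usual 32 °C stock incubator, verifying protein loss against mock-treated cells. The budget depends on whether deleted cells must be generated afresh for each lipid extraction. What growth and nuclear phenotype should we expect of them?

The obvious reading is that the substituted DIAPH3 works at 32 °C and fails at 39 °C. A deletion would then block cytokinesis at either temperature. But has anything shown that the mutant protein works in the cold? No. Recessiveness and rescue show only that cells need functional DIAPH3 at 39 °C.

What else does temperature do? It changes actin turnover, microtubule dynamics and membrane fluidity throughout the cell. So the substitution could disable the protein at both temperatures, with heat creating the need for it. That would give exactly the same rescue results. The stock incubator may therefore be protective.

Can a mouse cell divide without this formin? It has related formins, including DIAPH1 and DIAPH2, that could supply actin. Mouse embryos lacking DIAPH3 also get through many rounds of division, with red cell precursors especially affected. The requirement clearly depends on context. That tilts me toward cool cells coping without it, although a protein that simply unfolds with heat remains possible.

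Could Cre confuse matters? It can damage DNA and slow growth, so early sickness need not reflect the deletion. That should fade after transient exposure. Could leftover protein hide a defect? The planned check for protein loss makes that unlikely, though undeleted cells could later overtake a mixed culture.

I expect the deleted cells to keep growing and stay mostly mononucleate at 32 °C, then become multinucleated and grow poorly at 39 °C. I think this is more likely than not, but it is an inference. I would budget for a stable, banked knockout that is warmed before each extraction, with no fresh deletion each time. Before fixing that budget, passage verified null clones and count nuclei at both temperatures. Warm the parent alongside them for every extraction, since heat alone changes lipids.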